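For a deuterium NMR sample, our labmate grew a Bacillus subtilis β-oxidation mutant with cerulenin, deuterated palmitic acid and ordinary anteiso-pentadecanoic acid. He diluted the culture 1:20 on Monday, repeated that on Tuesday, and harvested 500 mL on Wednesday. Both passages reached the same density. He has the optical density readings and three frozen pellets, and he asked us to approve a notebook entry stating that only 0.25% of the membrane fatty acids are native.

Figures like this come from the expression D^(-n), with a dilution factor of 20 and two passages. It describes how old molecules are shared among descendants, and it leaves out anything the cells synthesize after the drug is added. His density readings show growth without showing composition. Clearing native chains and adapting the cells can take five to eight passages, possibly because some synthesis persists, although that cause is unconfirmed.

We cannot approve the entry. Until he analyzes a pellet, it should say that the cells were passaged twice and that an unknown amount of native fatty acid may remain.

For the repeat, the main change is to run GC/MS on fatty acid methyl esters from every passage. Iso-branched chains and anteiso-17:0 are absent from his feed, so they serve as markers of native material. He should harvest only when they disappear or drop below a limit chosen for the NMR work. If they level off, he should reexamine the cerulenin.

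Because potency varies among batches, he should begin by testing doses near 50 µg/mL and selecting one that permits growth only with added fatty acids. Fresh drug goes in immediately before the cells. His high-melting and low-melting pair is suitable at 8 mg/L each, with 10 g/L fatty-acid-free serum albumin. He would need gradual solvent adaptation first only if he used heavy water.

Each 1:20 transfer should happen at an OD600 of 0.8–1.0, with a companion culture receiving cerulenin but no fatty acids. Growth there exposes a failed block, while no growth still leaves room for a trickle of synthesis.

He should also measure the final pellet, since equal amounts in the medium need not give equal amounts in the membrane. The five to eight passages are only a planning figure, with slim support from heavy-water medium. His own chromatograms will show what his conditions require.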